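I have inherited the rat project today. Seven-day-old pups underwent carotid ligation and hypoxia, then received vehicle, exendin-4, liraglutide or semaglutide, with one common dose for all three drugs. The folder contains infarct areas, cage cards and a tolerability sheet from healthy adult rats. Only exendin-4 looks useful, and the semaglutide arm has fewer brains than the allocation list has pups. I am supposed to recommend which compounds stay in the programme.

I need to account for those missing brains, so I will count deaths by arm from the cage cards. In injured mouse pups, semaglutide can cause lasting hypoglycaemia and deaths at a dose that is tolerated for exendin-4. Low glucose worsens brain injury, so ranking these infarcts could discard a protective compound that was simply overdosed. The adult sheet cannot settle that.

Does it happen in rats, or with liraglutide? I don't know. Even the mouse evidence is limited, so I need my own readings in injured pups from all four arms, before treatment and then 30 minutes, 2 hours and 24 hours later.

Wherever glucose sinks, I will start oral glucose at 2 mg/g, recheck it and titrate that drug downwards. Single semaglutide doses of 0.1–0.5 µg/g are only a starting guess for rats. Then I will compare vehicle, the old dose and a lower one, each supplemented and unsupplemented, and log nest temperatures in case cooling contributes.

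If glucose holds steady, I will turn to exposure, timing and sample size. For now I am dropping nothing.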